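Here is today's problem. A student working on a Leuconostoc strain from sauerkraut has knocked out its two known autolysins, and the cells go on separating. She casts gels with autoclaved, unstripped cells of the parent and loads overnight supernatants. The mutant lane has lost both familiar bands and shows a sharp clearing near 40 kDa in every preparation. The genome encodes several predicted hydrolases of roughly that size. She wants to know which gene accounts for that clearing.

A hasty answer would name the most abundant hydrolase at 40 kDa, and it could easily name the wrong gene. Several enzymes can migrate together, and a scarce one may do all the clearing.

Does she need a different substrate first? Recall when that becomes necessary. If a mutant still separates but its lane is blank, a weak enzyme may be cutting normal walls too sparsely to release material. Then you try cells of a less cross-linked derivative of the same strain. But she has a sharp, repeatable band on parental cells. Her substrate already reveals the enzyme she is asking about, so she should keep it and identify the band in the usual way.

First, she runs the mutant supernatant on an ordinary gel alongside her activity gel, with the same markers. About 20 µL per lane is a reasonable starting load.

Second, she develops the activity gel as before. Typical conditions are up to 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton, followed by staining with 1% methylene blue in 0.01% potassium hydroxide.

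Third, she cuts the matching region from the ordinary gel and submits it for mass spectrometry, keeping every plausible hydrolase on her list.

Fourth, she deletes each candidate in the double mutant and looks for loss of the band, using the same parental substrate throughout.

Fifth, she puts the gene back. The band should return, which shows that its loss was no accident of strain construction.

Finally, she purifies the protein and checks that it digests her strain's walls in solution. She includes native and stripped walls, because removing wall polymers can push activity in either direction.

If those checks agree, she can assign the band. Whether that enzyme separates the cells, and whether others remain unseen, are further questions that this assignment does not settle.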